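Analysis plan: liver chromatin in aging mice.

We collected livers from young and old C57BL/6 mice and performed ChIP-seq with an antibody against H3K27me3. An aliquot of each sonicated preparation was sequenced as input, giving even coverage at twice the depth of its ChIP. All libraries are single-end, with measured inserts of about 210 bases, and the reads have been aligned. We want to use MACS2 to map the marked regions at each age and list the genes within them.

We will call peaks against the matched inputs in the usual way.

A control needs particular scrutiny when the target is a transcription factor with narrow sites and the control is sparse or uneven. MACS2 takes its local background from the control, so a control that runs too low can make noise significant. For such a factor, the ChIP coverage around a site is mostly background, and a run without the control provides a useful comparison.

Our target, however, is H3K27me3, which forms domains that often span tens of kilobases. The surrounding ChIP coverage is itself real signal. Using it as background would erase true domains, and a flat profile is no reason to doubt a call. Our deep, even inputs are the appropriate reference.

1. We will apply the same mapping-quality filter and duplicate handling to every library, so that processing does not differ with age.
2. For each animal, we will run `macs2 callpeak -t chip.bam -c input.bam -f BAM -g mm --broad --broad-cutoff 0.1 -q 0.05 --nomodel --extsize 210 -n sample`. Broad mode links nearby enriched stretches, and the extension matches the measured inserts.
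3. We will remove blacklisted regions from every list.
4. We will view ChIP and input tracks together, confirming that established Polycomb targets such as the Hox clusters are marked and that highly expressed liver genes such as Alb are not.
5. We will assess agreement among animals of the same age by the bases covered, since one domain may be split into several calls. We will retain regions found in most animals of that age.
6. We will annotate the genes overlapping those regions and report the settings, read depth, domain count and total marked length for every sample.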